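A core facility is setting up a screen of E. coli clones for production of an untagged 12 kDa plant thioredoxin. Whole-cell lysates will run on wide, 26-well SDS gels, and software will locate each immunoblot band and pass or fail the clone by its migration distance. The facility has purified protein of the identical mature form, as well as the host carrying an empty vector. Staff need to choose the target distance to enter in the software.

The natural first choice is the distance travelled by the purified protein. To see why this can fail, consider what sets each band's position.

Call the pure protein's distance P. Lysate can slow a small protein, shortening its travel by an amount L. Any real difference in the clone's product shortens it by a further amount D, which is negative if the product runs faster. The test distance is therefore T = P − L − D.

Comparison with pure protein gives P − T = L + D. A correct clone has D = 0, yet still misses the target by L. Averaging replicates cannot remove a consistent offset.

Now put the purified protein into empty-vector lysate. It travels S = P − L, so S − T = D. The lysate term cancels, which makes S the distance to enter. Cancellation requires comparable lysates, and that dictates the procedure.

1. Grow the clones and empty-vector host alike, and use equal cell equivalents per lane.
2. Add purified protein to part of the host lysate before sample buffer, aiming for a signal like that of the clones.
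3. From the first gel onward, run pure protein, spiked host and unspiked host next to the clones.
4. Measure L as P − S, and use repeat runs to set the tolerance around S.
5. Pass clones whose band falls within that tolerance and is absent from unspiked host.
6. For borderline clones, add standard to their own lysate. A single intensified band supports a lysate effect, while a lasting doublet suggests altered processing or degradation. You can also reduce the host lysate added to a fixed amount of standard and see whether L shrinks.

Support for the slowing is limited to one protein and gel system, and the responsible component is unknown, so L may be zero here. The argument also requires identical proteins, since spiking cannot cancel a difference caused by a tag.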